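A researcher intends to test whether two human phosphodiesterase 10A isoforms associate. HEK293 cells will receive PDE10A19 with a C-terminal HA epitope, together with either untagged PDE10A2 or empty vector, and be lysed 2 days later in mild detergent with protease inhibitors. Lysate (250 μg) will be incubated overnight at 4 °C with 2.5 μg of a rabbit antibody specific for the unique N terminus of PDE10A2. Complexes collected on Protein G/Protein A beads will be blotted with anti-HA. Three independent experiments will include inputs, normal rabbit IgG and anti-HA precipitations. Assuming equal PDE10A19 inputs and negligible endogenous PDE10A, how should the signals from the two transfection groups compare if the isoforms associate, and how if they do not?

The precipitating antibody recognises only PDE10A2, while the blot detects only PDE10A19, so a specific band requires a link between them.

The HA tag could conceivably supply that link, but it is only nine residues long and is present on just one partner, excluding tag-to-tag binding. Untagged PDE10A2 would need a fortuitous HA-binding site strong enough to survive washing. That is far less likely than association through the shared GAF domains, through which PDE10A normally dimerises. Any binding of the tagged protein to antibody or beads would also appear with empty vector.

Antibody capacity could limit recovery. The 2.5 µg provides roughly 17 pmol of IgG, or up to 33 pmol of sites. If PDE10A2, at about 90 kDa, makes up roughly 0.1–1% of lysate protein, there are 3–30 pmol. Even partial capture would therefore recover ample material for blotting, and saturation would only weaken the band.

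If the isoforms associate, the anti-PDE10A2 precipitate should show a clear HA band near 90 kDa from cotransfected cells and little or none from empty-vector cells. If they do not, both should be at the IgG background. Inputs and anti-HA precipitates should show similar HA signals between groups in either case.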